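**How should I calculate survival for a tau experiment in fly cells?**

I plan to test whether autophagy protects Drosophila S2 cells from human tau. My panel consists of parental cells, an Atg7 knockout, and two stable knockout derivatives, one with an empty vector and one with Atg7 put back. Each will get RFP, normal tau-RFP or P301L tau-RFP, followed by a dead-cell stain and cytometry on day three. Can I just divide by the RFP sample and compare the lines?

You can if RFP turns out to be harmless in all four, so build that test into the experiment.

The reason comes from immortalised mouse fibroblasts lacking SerpinB2. Two days after lipofection, normal huntingtin exon 1 is about as toxic to them as the expanded form. When they also carry an empty GFP vector, even an mCherry-only plasmid kills them, although it spares cells with SerpinB2 restored. Dividing by a control like that removes the harm it shares with the test plasmid, and any rescue of that harm disappears too. This is established for those fibroblasts, so your fly cells need their own check.

1. For every line, including both stable derivatives, prepare replicate wells for your three plasmids at equal DNA amounts. Add wells that get only the transfection reagent.
2. Measure transfection efficiency. It should be similar between lines and high enough to reveal a loss. If only a tenth of the cells take up DNA, even severe toxicity will move overall survival very little.
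3. On day three, collect everything in each well, whether attached or floating.
4. Calculate the fraction of all cells that exclude the stain. Do not gate on RFP, because the reagent-only sample has no equivalent population.
5. Within each line, compare RFP and normal tau with reagent alone. A drop tells you that the control is harmful, but does not tell you why.
6. If you want to attribute a drop to expression, first repeat the comparison with an equal amount of matched, equally pure promoterless plasmid. If only the expressing plasmid is toxic, try weaker expression. If both are, measure expression toxicity against the promoterless one.

Let step 5 choose your calculation. If RFP harms none of the lines, divide by it, since it is the better match for transfected cells, and display both tau constructs. If it harms any, calculate construct viability ÷ the same line's reagent-only viability for all three plasmids across the panel, and report the controls next to any ratios.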